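A bottle of sediment dosed with octyne can keep making nitrate. Because octyne is meant to stop ammonia-oxidizing bacteria, archaea get the credit. Yet the bacteria may remain substantially active, possibly because the inhibitor sticks to sediment.

Similarly, primers designed to pass over plant DNA can return mostly plant sequences in a bacterial survey, because abundant organelle genes make up for inefficient copying. Both methods invite us to confuse suppression with removal.

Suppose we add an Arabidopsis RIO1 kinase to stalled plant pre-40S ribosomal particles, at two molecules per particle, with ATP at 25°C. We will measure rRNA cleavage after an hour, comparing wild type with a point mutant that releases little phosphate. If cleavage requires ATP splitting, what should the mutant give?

Predicting nothing assumes a complete shutdown, whereas an inefficient agent can accomplish plenty when abundant.

- The mutation matches octyne and the primers as the intended block.
- One remaining turnover matches the activity that escapes.
- Excess enzyme matches excess plant DNA, since no molecule need act twice.

Cleavage could therefore approach wild type, falsely suggesting independence from catalysis.

This is uncertain for the plant protein, but human kinase-dead RIOK1 D324A seems to split ATP and merely retain the products, ADP and a phospho-aspartate, on matured subunits. Low phosphate release cannot exclude that behaviour. Before interpreting rescue, give the plant complexes alpha-labelled ATP, denature them and count total ADP against particles without kinase. Up to about one ADP per mutant molecule in the sample, whether particle-bound or free, would fit a single trapped turnover.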